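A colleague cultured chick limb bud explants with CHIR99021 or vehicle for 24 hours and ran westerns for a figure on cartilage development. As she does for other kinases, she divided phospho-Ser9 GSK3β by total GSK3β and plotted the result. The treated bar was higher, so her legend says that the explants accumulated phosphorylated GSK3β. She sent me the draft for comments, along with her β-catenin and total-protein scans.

The legend does not yet follow from the data. CHIR99021 can reduce total GSK3β, and halving that denominator would double the bar without adding any phosphorylated protein. She should divide phospho-Ser9, total GSK3β and β-catenin individually by the total-protein stain, express each relative to matched vehicle, and plot them beside the ratio. Increased β-catenin with even loading supports successful treatment, whether or not GSK3β matches vehicle. In embryonic tissue the decrease can vary with timing, so her own normalized bands must show which component moved.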